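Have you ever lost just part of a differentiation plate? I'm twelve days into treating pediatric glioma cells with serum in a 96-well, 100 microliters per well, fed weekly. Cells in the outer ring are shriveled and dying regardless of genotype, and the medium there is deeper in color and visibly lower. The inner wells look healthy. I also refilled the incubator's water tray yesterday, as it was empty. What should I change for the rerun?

This pattern is classic edge evaporation, made worse by the dry tray and weekly feeding. Water loss concentrates the salts, killing the outer wells first. For the rerun:

- Use only the inner 60 wells, and fill the outer ring with 200 microliters of sterile PBS.
- Increase the medium to 200 microliters and replace half every two to three days.
- Check the water tray twice weekly, and keep plates away from the door.
- Spread genotypes evenly across positions.

If you need all 96 wells, use plates with a fillable moat. Should volumes still drop, check the incubator's door seal.

Treat the current inner wells as pilot data, since they may have concentrated too, and warn anyone else with long cultures in that incubator.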